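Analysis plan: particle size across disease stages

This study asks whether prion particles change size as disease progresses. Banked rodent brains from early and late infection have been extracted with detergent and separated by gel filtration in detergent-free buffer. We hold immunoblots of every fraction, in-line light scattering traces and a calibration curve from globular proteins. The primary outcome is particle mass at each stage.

Reading masses from the curve could turn large multimers into apparent dimers and erase a real difference between stages. Prions probably adsorb to the matrix, then leave near BSA when trailing micelles release them. Scattering from those micelles can seem to confirm the error.

Sedimentation will therefore decide the primary outcome. Each load and peak fraction will run on iodixanol velocity gradients with monomer and size standards. Samples will match the density of the top layer, and one gradient will contain detergent. Only slowly sedimenting material will count as small.

We will also inject detergent alone, rejecting any scattering mass it reproduces, and repeat chromatography with detergent throughout. Earlier elution will suggest adsorption.

Late protease-resistant particles are expected to be mostly hundreds of kilodaltons to megadaltons. Early samples, like freshly amplified ones, may contain mainly small oligomers. Because laboratories report mixed results, we will check every preparation.

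Where methods disagree, we will report the sedimentation bound, with source, stage and standards. Unchecked samples will be entered as "size undetermined".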